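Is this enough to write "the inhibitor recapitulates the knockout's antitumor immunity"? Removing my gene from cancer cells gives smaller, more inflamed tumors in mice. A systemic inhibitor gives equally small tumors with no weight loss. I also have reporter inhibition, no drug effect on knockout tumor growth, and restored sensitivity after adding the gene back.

Not yet. Those controls support target dependence but leave the mechanism open, and your drug reaches leukocytes too. Acriflavine can match Ago2 deletion on growth while depleting the infiltrate that deletion expands. Unlike deletion, it can also work without T and B cells.

Repeat both comparisons in normal and Rag2-deficient hosts, and see whether each benefit disappears in the latter. Also count CD45+ cells per milligram near treatment day five. Keep your sentence only if drug and knockout agree on both tests. The reversal isn't consistent across labs, so let your own measurements decide.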